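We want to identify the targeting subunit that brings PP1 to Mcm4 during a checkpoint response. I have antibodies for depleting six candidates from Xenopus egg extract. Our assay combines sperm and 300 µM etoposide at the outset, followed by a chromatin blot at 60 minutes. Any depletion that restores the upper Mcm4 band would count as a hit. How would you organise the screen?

Your band pattern arises from competition between PP1 and Cdc7, which is ordinarily in excess. Etoposide at the outset traps topoisomerase II on decondensing chromatin, stunts nuclei and cuts Cdc7 binding independently of the checkpoint. Your signal probably depends on that defect, so hits could reflect altered assembly.

Validate the assay before spending antibody, especially as labs report mixed results. Add etoposide at 0, 15 and 30 minutes, with and without 5 mM caffeine. At matched times, compare nuclear size, checkpoint activation, topoisomerase II, Cdc7, PP1 and Mcm4, judging each rescue separately.

Thereafter, add etoposide only once nuclei have formed, at about 30 minutes. The shift will probably survive, so expose dephosphorylation by adding 50 µM PHA-767491 at 60 minutes and sampling over three minutes. Alternatively, screen with 100 µM aphidicolin plus a partially inhibitory PHA-767491 dose, roughly 0.75 µM.

Score equal band halves as 100 × upper / total. Seek depletions that preserve the shift relative to mock depletion, using 1.2 µM inhibitor-2 to test PP1 dependence.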